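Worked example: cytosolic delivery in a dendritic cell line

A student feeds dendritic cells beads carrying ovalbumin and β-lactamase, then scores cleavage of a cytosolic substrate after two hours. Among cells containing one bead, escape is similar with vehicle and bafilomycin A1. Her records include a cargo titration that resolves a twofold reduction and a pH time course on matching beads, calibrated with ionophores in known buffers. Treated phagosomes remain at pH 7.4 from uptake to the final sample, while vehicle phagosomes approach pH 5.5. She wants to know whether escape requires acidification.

Unchanged escape under bafilomycin can mislead when the drug leaves a mild pH drop, which may be enough to release cargo. Where that possibility remains open, the result suggests only that strong acidification is unnecessary. A broader claim then calls for direct pH measurement and a second neutralising agent, such as ammonium chloride.

Here, however, the calibrated time course shows that treated phagosomes stayed neutral for the entire assay. There is no leftover acidity to explain the escape, so the usual interpretation holds.

The student should proceed with her comparison. For each independent experiment, she divides the percentage of responding single-bead cells under bafilomycin by the percentage under vehicle. She reports the average ratio with its confidence interval, alongside the pH trace and cargo titration. She can write, "Acidification was dispensable for escape, within an assay able to resolve a twofold reduction in cargo."

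Findings with bafilomycin differ between laboratories, so check the pH time course in your own cells before adopting her wording.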